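An enzyme cycling assay measures oxidised glutathione in a drop of blood. A protective reagent must first be extracted, but using dichloromethane for this makes samples read about half their true value against unextracted standards. Dissolved solvent probably carries over and inhibits the enzyme.

Another assay uses enzymes to detect a sugar polymer secreted by diatoms. Concentrating and desalting the medium ought to help, yet the product may give no signal, possibly because other retained polymers block those enzymes. In both, a sensible preparation delivers something unwanted to the measuring step.

**Worked case**

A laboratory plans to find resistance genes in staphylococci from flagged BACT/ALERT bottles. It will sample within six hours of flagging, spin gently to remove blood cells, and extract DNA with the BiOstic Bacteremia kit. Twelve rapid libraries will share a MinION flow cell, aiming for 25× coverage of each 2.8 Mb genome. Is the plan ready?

A preliminary step has been judged solely by what it removes. Such steps also change what accompanies the target, and can thereby depress the final measurement. The spin corresponds to the solvent extraction or concentration, and the pores to the enzymes. Even with this kit, a preceding host-removal spin can give DNA that fails on the flow cell. Contaminant carryover is the probable, unproven cause. Coverage would fall short, and genes could be missed.

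The two assays are repaired by changing or adding purification, but this step can simply be omitted. Each genome needs 70 Mb of sequence. With a typical 35% human content, that requires about 108 Mb in total, so perfect depletion saves little while risking the run. Put 1–1.5 mL of untreated broth directly into the kit, retaining its own pelleting and inhibitor removal. If A260/230 is below 2.2, clean with 1.8× AMPure XP beads and remeasure. Pool only pure extracts, and remove human reads computationally.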